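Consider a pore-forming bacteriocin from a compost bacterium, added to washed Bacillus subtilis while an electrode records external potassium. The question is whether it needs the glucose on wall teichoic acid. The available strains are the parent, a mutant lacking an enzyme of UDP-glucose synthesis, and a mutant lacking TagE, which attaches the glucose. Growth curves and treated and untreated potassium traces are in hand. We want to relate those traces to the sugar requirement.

The two deletions act at different steps, and only one directly prevents attachment. Let the parent carry N receptor sites per cell, of which a mutant retains a fraction f. For a dose of D molecules per cell, tight one-to-one binding gives approximately B = min(D, fN) bound molecules.

If initial efflux is proportional to B, and N exceeds D, the response relative to the parent is R = min(1, fN/D).

Thus R stays near one until f falls below D/N. With an illustrative million sites and a hundred molecules, that threshold is 0.01%. Removing the sole transferase should give f = 0, whereas a supply deletion may leave f above the threshold. Treating both as receptor-free could therefore falsely exclude glucose.

Estimate R as the mutant's treated minus untreated initial slope, divided by the same difference for the parent, over at least three independent runs. Accept ΔtagE as negative only if its paired traces match. Growth also reflects prolonged exposure and recovery, so it can mislead either way. This model is simplified, and leakiness here is unproven, so measure wall glucose.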